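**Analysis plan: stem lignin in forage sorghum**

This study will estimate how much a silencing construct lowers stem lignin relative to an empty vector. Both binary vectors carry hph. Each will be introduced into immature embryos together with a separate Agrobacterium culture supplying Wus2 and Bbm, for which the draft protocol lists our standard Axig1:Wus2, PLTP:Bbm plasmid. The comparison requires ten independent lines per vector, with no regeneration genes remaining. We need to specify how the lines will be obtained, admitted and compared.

Following the draft could leave no eligible lines, an outcome easily misread as harm from lignin silencing. Eligible plants originate in cells that lack the morphogenes and rely on WUS from surrounding cells. The weak Axig1 cassette suits single-vector work but may not sustain this effect across cells.

**Vector amendment.** Before any infection, we will substitute a plasmid expressing both Wus2 and Bbm from the strong maize PLTP promoter, and use it in both arms. Promoter strength is the probable rather than the established explanation, so a pilot with the empty vector will confirm that eligible plants can be recovered.

**Sample size.** Embryo number will equal twice the required events divided by the eligible event rate. At a provisional 10%, each arm needs 200 embryos. We will revise this from early batches, since the rate may be lower in forage material.

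**Production.** Thymidine-auxotrophic LBA4404 cultures with an accessory virulence plasmid will be prepared at OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and mixed 9:1, test vector to morphogene. Embryos measuring 1.5–2 mm will receive a five-minute infection, with single-culture controls. Seven days of co-cultivation in darkness at 24°C will precede seven days of rest, maturation on 20 mg/L hygromycin, and rooting without selection.

**Eligibility.** PCR must show the intended T-DNA and marker, and neither morphogene. Plants sharing an embryo will be resolved by adaptor-ligation PCR of their junctions against a wild-type control. Those with matching patterns will count as one line.

**Comparison.** We will average lignin within each line and report the difference between arms with a 95% confidence interval, treating lines as the replicates.

**Stopping rule.** If delivery succeeds but neither arm forms transgenic shoots, we will halt infections and examine Wus2 expression. We will draw no conclusion about the silencing construct from that failure.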